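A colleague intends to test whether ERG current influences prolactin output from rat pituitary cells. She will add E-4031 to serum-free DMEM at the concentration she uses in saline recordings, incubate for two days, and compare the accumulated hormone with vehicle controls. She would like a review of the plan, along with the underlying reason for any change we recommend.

She should first confirm that incubated drug still blocks. Have her prepare her dose and a higher one fresh in saline, in DMEM for 15 minutes at 37°C, and in DMEM with cells for two days. She can then compare block under voltage clamp, including a drug-free medium baseline.

The reason is that another blocker, WAY 123,398, loses much of its effect at its saline dose after 15 minutes in warm, serum-free Opti-MEM. That loss is established for hERG1 in HEK cells, but its cause is unknown. Binding to protein in the medium, sticking to the vessel and an action of medium on the channel are all only possibilities. Whether E-4031 in DMEM shares the problem isn't established, hence the check.

If block declines, she should see whether prolactin follows block over doses reaching one that stays effective. Controls should include an ERG-negative line with related channels at the top dose, another blocker, cell counts and another secreted product. If block persists, her dose stands. She should interpret unchanged prolactin only after verifying strong block.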